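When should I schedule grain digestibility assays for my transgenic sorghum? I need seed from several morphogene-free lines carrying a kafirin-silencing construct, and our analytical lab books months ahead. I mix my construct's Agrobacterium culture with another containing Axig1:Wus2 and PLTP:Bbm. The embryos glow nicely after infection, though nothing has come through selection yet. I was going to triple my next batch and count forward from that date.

**Best answer:** Replace your morphogene vector before setting a date. Your lines must arise from cells that received only the silencing construct, so they need WUS protein from adjacent cells. Axig1 is weak and suits single-vector transformation. In your mixture it may yield nothing even with triple the embryos, and the glow only confirms delivery. Use the strong PLTP promoter on both Wus2 and Bbm. This diagnosis is likely but unproven, so check it with a small batch. Once PCR confirms trait-positive, morphogene-free plants, add their time to mature grain and book the assays.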